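An enzymologist naturally assumes that an enzyme which cuts bacterial walls will clear a band in a gel containing them. Yet weak cutters can leave no band, probably because heavily crosslinked walls hold together despite a few cuts. Less crosslinked walls can reveal them. When a signal needs visible destruction, modest activity can pass for none.

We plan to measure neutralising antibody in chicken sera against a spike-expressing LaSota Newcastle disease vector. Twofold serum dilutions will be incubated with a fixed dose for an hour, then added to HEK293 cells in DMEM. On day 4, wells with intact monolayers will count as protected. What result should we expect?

Here too, activity counts only if a structure gives way, so whatever leaves it standing is missed.

| Gel | Plate |
|---|---|
| Wall cutting | Infection |
| Wall that holds | Intact monolayer |
| "No enzyme" | "Neutralised" |

Expect the sera to look too potent. Even serum-free controls may appear protected, since this construct can cause only isolated rounding on HEK293.

Titrate the vector and read the assay on adherent Vero in serum-free VP-SFM, with 1 µg/mL TPCK-trypsin. On days 4 and 7, score aggregates of rounded cells or monolayer disruption absent from mocks. Check that virus mixed with nonimmune serum still gives these changes. DF-1 is no substitute, as it may show nothing. Visibility depends on construct and medium, so use the vaccine itself as the positive control, rather than a GFP reporter.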